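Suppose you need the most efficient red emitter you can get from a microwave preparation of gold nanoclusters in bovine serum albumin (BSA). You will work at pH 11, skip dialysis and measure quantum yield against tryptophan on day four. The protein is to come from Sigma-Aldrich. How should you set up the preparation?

Start from the signal. Integrated emission F is proportional to the fraction of light absorbed, a, times quantum yield. For aqueous samples at identical settings, the instrument factor cancels:

Yield = 0.12 × (F/a for clusters) ÷ (F/a for tryptophan).

This yield belongs to clusters together with their protein and whatever accompanies it, so equal weights of different BSA grades are not equivalent. In this synthesis, non-defatted ≥96% BSA gives roughly 30% lower yield than non-defatted ≥98%. That fixes the purity at ≥98%.

It might seem to follow that removing fatty acids helps further. In fact, adding six palmitic acid molecules per defatted protein raises yield by about a quarter. Non-defatted ≥98% is the choice for use as supplied, but supplemented defatted ≥98% gives the highest yield.

Now derive the dose. Forty milligrams of BSA is 0.60 µmol. Six equivalents is 3.6 µmol, or 0.93 mg palmitic acid, contained in 62 µL of a 15 mg/mL ethanol stock. Add that volume per 40 mg of defatted ≥98% BSA, before or immediately after synthesis.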